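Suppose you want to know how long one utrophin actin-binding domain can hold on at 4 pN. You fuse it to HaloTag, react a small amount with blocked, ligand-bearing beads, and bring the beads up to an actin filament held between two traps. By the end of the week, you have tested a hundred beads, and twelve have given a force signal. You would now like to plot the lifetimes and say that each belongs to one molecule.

Ask first whether those twelve ever bound again. Protein can apparently settle on the blocking layer without reacting, grab actin, and come off the bead at the first pull. That bead pads your active count, and its event may be too brief because anchor failure adds to the rupture rate.

So begin with mock beads. Leave out the ligand, but give them the same blocking, full utrophin fusion, washes and assay. Run protein-free beads too, although neither they nor the tag alone can reveal adsorbed utrophin.

Then apply the rule that matters most: a bead is active only after two separate loaded events. Report one-time binders separately, leave them in the denominator, and discard their lifetimes. If mocks pass, wash better or raise the threshold.

Give each bead a fair chance, checking that it stays in contact with the filament. With event rate k, taken from repeat binders, the chance of missing a real molecule in time T is exp(−kT)(1 + kT). At one event per minute, six minutes brings that below 2%.

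Now dilute until the active fraction f is near 0.1. Mean occupancy is λ = −ln(1 − f), and the share of active beads with several molecules should be 1 − λexp(−λ)/f, about 5%. To be conservative, repeat the calculation with the one-time binders included.

Record tens of events per active bead, and use lifetimes only from beads that always let go in one step. Multistep beads remain active. Compare their share with your prediction, because it can reach 30%.

Finish by confirming that mocks almost never pass, that more protein gives more activity, and that beads agree on lifetimes. Your own mocks matter because this rule rests on qualitative controls with one actin-binding protein. It does not apply if pulling permanently alters the molecule or rebinding is too slow to see, and it cannot prove that you have a monomer.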